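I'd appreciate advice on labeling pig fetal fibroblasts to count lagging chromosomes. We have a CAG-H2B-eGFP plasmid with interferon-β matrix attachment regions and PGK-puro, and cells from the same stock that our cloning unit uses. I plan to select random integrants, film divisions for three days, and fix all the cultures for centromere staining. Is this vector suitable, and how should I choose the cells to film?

Yes, it is suitable. This construct can cause neurological disease in pigs at three to five months of age, but your experiment ends with fixed cultures, and CAG-H2B-eGFP remains appropriate for short-term fibroblast labeling.

Transfect the cells and select with a puromycin dose that kills untransfected controls. Screen the surviving colonies for uniform nuclear fluorescence and ordinary growth. Keep several whose mitotic chromosomes are clear under gentle illumination, and use the lowest exposure that reveals a lagging chromosome. Go ahead with the plasmid you have.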